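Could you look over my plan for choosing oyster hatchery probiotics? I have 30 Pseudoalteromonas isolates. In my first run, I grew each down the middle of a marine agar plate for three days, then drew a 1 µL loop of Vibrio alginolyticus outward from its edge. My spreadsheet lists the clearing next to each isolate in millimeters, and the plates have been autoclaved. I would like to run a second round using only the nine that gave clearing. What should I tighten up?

Put all 30 into the second round. An indicator sometimes survives next to a producer while being suppressed at a distance, and your spreadsheet would show that as zero. The evidence is narrow, coming from Klebsiella pneumoniae with Streptomyces on ISP7, so only your own plates can tell you whether Vibrio behaves similarly.

1. Replace the loop with a swab and a 0.5 McFarland suspension. A loop runs out of cells as it travels, which imitates distant inhibition.
2. Lay long, uniform streaks about 2 cm apart and mark their ends. Do the same on replicate producer-free marine agar plates of equal age, which must grow evenly.
3. Most importantly, read all the way to the far mark. Wherever growth is missing, or thinner than the controls ever get, record both boundaries from the producer's edge.
4. Subtract the near boundary from the far one, keeping separate totals for full and partial suppression.
5. Retest distant zones with fresh cells, swabbing toward the producer. True inhibition should stay at about the same distance.

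Drop an isolate only when its streaks look like the controls everywhere.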